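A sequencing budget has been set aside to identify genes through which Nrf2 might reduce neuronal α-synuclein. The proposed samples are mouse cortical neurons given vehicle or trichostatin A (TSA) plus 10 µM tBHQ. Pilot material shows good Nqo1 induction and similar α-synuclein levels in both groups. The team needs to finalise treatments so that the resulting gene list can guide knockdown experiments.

A useful gene list requires a treatment that actually lowers α-synuclein. An electrophile produces both Nrf2 activation, A, and stress, S. Since oxidative stress promotes aggregation, a rough, unproven model is:

Change in burden = −bA + cS, with b and c positive.

Nqo1 reports only A. With tBHQ, the terms may cancel, and sequencing would also mix stress genes with Nrf2 targets.

For two compounds at equal A, the difference becomes c(S₁ − S₂). It follows that one should match activation and minimise stress.

Estimate A from Srxn1 qPCR in astrocytes, because neurons repress Nrf2. Estimate S from Jun in astrocyte-free neurons. Use 8-hour exposures to 1, 10 and 50 µM tBHQ and 5, 50 and 250 nM CDDO-TFEA, checking neuronal survival at 24–48 hours. Strong activation without Jun induction or death typically points to 250 nM CDDO-TFEA.

Give 1 µM TSA for 8 hours, then that activator for 24 hours. Confirm that α-synuclein falls before sequencing, and include single-drug and Nrf2-knockout samples to isolate Nrf2-dependent candidates.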